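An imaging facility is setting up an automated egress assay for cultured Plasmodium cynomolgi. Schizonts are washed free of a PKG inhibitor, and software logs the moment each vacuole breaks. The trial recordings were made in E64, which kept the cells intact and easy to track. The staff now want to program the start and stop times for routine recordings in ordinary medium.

Each logged time equals T + d, where T is the normal wait from washout and d is any delay added by E64. A window fitted to these times suits ordinary medium only if d is negligible. Yet in P. falciparum, E64 can slow vacuole rupture and poration enough that d roughly equals T. Such a window could open after many untreated cells have burst. Therefore, film promptly after washout without E64, and bracket that distribution. Findings conflict between labs, and species may differ, so check d in a separate E64 arm instead of halving the old times.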